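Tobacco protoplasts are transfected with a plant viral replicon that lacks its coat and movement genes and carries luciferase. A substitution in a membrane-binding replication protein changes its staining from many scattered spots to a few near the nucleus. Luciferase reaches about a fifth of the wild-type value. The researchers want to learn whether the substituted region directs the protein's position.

The fivefold drop in luciferase matters, because the stained protein is made from the RNA that it helps copy. Less copying means less protein and less membrane remodeling, which can change the picture by themselves.

Let D be the per-cell mean of each spot's shortest distance to the nuclear outline. As a rough model,

D(mutant) − D(wild type) = low-replication effect + specific effect.

An equally impaired mutant in a functionally separate region should carry only the first term. Subtraction gives

specific effect ≈ D(mutant) − D(control).

This requires a real match. At imaging time, protein levels must agree, as must R = (late/input luciferase)/(wild-type late/input luciferase). Use preferably two controls, image random positive cells together and repeat independently. Normal controls beside a shifted mutant support specificity, though they don't establish why replication fell. A shared shift leaves specificity unproven.

Plasmid expression seems to remove the first term, but it can change the second, so either result needs checking during replication. The supporting evidence comes from hepatitis C NS5A and is mixed across labs, so test both systems in your protoplasts.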